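A hasty reader of the standard Listeria typing PCR would record every 1/2b band pattern as serotype 1/2b. Yet some strains of other serotypes have gained or lost marker genes and give identical bands. Repeating the PCR repeats the mistake, whereas serology or genome comparison exposes it.

Likewise, a zebrafish pacemaker reporter also lights up cells of the heart's covering. In one double mutant these accumulate in the atrium, suggesting extra pacemaker tissue where there is none. In both cases, a label includes more than its name implies.

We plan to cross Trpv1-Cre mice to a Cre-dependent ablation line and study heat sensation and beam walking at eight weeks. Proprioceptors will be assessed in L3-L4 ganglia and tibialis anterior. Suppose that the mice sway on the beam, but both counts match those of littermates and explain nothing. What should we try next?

Here, too, one marker defines a population, and whatever shares it gets the same name.

| Part | Listeria | Zebrafish | Mouse |
|---|---|---|---|
| Label | Bands | Reporter | Trpv1-Cre |
| Intended | 1/2b | Pacemaker | Pain and heat neurons |
| Also included | Other serotypes | Covering cells | Some proprioceptors |

The sway could thus be wrongly credited to lost pain sensation. The analogies cannot say where to look, but lineage tracing does. Embryonic Trpv1 expression marks proprioceptors that supply back muscles and contact the median motor column. Proprioceptors differ molecularly by target, so normal legs and lumbar counts cannot establish sparing, however often they are repeated.

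Next, count parvalbumin/Runx3 neurons in T6-T9 ganglia, innervated spindles in erector spinae, and VGLUT1 boutons on median versus lateral column motor neurons. Selective loss should reduce the back measures while leaving the limb measures intact.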